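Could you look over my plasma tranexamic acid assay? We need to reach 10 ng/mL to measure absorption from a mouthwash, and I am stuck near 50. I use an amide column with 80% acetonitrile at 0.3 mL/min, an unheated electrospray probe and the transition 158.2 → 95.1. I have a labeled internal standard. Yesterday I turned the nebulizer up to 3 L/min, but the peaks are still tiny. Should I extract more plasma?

Tiny peaks like these can arise when the drug ionizes well but reaches the analyzer carrying acetonitrile, at m/z 199.3. In an unheated spray, more nebulizing gas and faster LC flow favor that adduct, so 158.2 can disappear even as total signal climbs. Your single transition cannot reveal this, so hold off on extracting more.

First, run full scans through the column, because flow injection can flatter the protonated ion. Record both ions at several gas and pump settings.

Next, try 75% acetonitrile with 10 mM ammonium bicarbonate at 0.1 mL/min, nebulizing gas at 1.5 L/min, drying gas at 18 L/min and the desolvation line at 280 °C.

The adduct may survive even this drying. If it remains dominant, quantify with 199.3 → 95.1 and confirm with 199.3 → 123.2. Use area ratios to your labeled standard's adduct, and lock the settings.

A roughly sixfold lower limit is plausible, though support comes from just one instrument model. Calibrate down to 10 ng/mL in plasma and verify accuracy within ±20% and CV at most 20% there.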